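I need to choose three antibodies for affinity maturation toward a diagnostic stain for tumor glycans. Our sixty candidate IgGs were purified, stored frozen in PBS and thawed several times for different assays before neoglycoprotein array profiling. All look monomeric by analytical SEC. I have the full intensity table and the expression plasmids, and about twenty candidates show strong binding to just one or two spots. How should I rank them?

Establish which signals are real before ranking, or you may spend months maturing a nonbinder. Freeze–thawing in unsupplemented PBS can create exactly such narrow patterns, and monomeric SEC profiles do not clear your samples.

Search your table for binding to artifact-prone features, including dinitrophenylated BSA and Kdo trisaccharide if present, and put candidates confined to them on hold. Re-express your favorites and add 0.2 M trehalose or 1% BSA before they are ever frozen. Supplementing the old tubes is no remedy. Repeat the array, check those features again and rank only the binding that persists.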